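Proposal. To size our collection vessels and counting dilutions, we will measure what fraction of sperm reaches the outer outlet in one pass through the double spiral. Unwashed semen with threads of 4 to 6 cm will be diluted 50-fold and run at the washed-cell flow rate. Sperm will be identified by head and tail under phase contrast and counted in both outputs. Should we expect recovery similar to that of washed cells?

Review. This carries an expectation from buffer over to a thick biological fluid, where material that resists dilution can shift particle streams. In semen of this grade, most leukocyte-sized beads do move to the sperm outlet, probably displaced by gel at the inner wall. One or two passes mainly condition the fluid, and only subsequent ones purify it.

For that to mislead you, though, your answer would have to depend on where the large cells go. You are asking only where sperm go, and their focusing stays normal. Stray leukocytes cannot inflate a count that requires a head and tail.

Expect most sperm in the outer output, in about half the starting volume, much as with washed cells. One pass answers your question, so run it as written and report the result as sperm recovery.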